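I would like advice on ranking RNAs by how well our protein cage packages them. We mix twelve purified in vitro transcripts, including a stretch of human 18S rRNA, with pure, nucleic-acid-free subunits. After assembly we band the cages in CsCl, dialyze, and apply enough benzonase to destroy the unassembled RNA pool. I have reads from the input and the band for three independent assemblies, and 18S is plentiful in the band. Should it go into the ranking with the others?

Keep 18S in the ranking, and compare every transcript directly with your input pool.

Ribosomal reads deserve suspicion when cages are banded from a cell lysate. Cellular RNA can then reach the same density and resist benzonase without a cage, so it must be measured in the corresponding fraction from cells that make none. Your reaction, however, contains only clean subunits and purified transcripts. The 18S is a naked RNA that you added yourself, and there are no ribosomes or other cellular complexes to carry it. A preparation from mock cells would represent nothing in your tube.

For each assembly, proceed as follows.

1. Map the reads to your twelve transcripts.
2. Calculate each transcript's share of mapped reads in the band and in the input.
3. Divide its band share by its input share and take log2.

Rank the transcripts by their mean values and show the spread across assemblies. A positive value means that a transcript is favored relative to the pool as a whole, and that interpretation applies equally to 18S.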